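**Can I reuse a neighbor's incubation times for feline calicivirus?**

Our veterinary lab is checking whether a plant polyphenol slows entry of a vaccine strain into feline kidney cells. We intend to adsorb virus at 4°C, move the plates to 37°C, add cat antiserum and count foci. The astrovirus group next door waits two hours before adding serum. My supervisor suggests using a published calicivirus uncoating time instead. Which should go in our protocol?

Neither number is a dependable guide, so measure how quickly your virus escapes your antiserum on your cells.

The possible range is wide. Human metapneumovirus can be mostly beyond the reach of antiserum in ten minutes or so. If yours behaves similarly, a two-hour wait could let even delayed virus catch up. Astrovirus 1 needs about two hours to reach half-escape from serum, more than double its genome release half-time, despite being taken up before it uncoats. If yours behaves that way, an uncoating time could leave your controls nearly empty. Those examples cannot predict calicivirus behavior or supply a conversion factor.

1. Settle on one serum batch, dilution, exposure time and temperature. Changing any of them calls for a new calibration.
2. Apply serum straight after cold adsorption. You should see almost no foci. Otherwise, check the serum's potency and whether the plates warmed during handling.
3. Using solvent alone, warm for 5, 10, 20, 30, 60, 120, 180 and 240 minutes, with matching wells that receive no antiserum. Covering both ends of this range matters most.
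4. At each point, divide foci with antiserum by foci without it. Repeat with shorter intervals if the five-minute value is above 0.5, and extend the series if counts have not leveled off.
5. Interpolate the halfway time. For times t1 and t2 whose fractions f1 and f2 bracket 0.5, use t1 + (t2 − t1) × (0.5 − f1)/(f2 − f1).
6. Compare polyphenol and solvent at that time under identical stopping conditions, giving each its own no-antiserum denominator. An entry delay will reduce the fraction.

Report the calibrated time as an escape half-time, since it may differ from the true internalization time. If the polyphenol appears to slow entry, see whether an assay without antibodies gives a similar fold delay.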